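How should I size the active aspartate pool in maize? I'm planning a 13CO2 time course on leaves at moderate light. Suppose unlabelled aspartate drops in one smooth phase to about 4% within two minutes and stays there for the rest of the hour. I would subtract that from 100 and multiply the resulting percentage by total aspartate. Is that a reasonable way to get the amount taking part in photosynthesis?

Yes. A plateau can mislead when it includes a slowly labelling portion, as can happen with maize malate. There it may give over twice the early estimate, although labs differ, so you would check it against 100 minus the intercept of unlabelled malate (%) regressed on unlabelled aspartate (%) over 0–20 s.

Your aspartate would fall quickly, in one phase, almost to zero, leaving no slow portion to inflate the answer. The plateau then correctly shows that nearly all of it is active. Go ahead and multiply total aspartate by 0.96.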